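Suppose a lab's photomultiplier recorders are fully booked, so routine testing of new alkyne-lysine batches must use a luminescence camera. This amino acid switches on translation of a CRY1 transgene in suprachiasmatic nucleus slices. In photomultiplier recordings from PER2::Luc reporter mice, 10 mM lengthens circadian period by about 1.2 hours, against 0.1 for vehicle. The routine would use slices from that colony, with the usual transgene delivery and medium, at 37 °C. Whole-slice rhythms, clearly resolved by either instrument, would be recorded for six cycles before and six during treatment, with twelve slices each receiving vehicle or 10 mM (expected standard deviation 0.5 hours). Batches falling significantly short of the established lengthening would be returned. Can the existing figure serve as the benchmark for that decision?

A good batch should lengthen period by about 1.1 hours more than vehicle does. What matters is whether moving to the camera could make a good batch fall short of that, or let a poor one reach it.

The instruments differ in sensitivity, background and signal units, which would matter if your benchmark were brightness or amplitude. Period depends on the timing of the rhythm, however, and both resolve that clearly. You are also measuring whole slices in both cases, so you would not be comparing selected cells with a tissue average.

Could the camera set-up change the biology? Luminescence needs no excitation light, so imaging adds no phototoxicity. The colony, transgene delivery, medium, dose and temperature are unchanged, which covers the main determinants of how much CRY1 is made and how the clock responds. A small, constant period offset in the new chamber would cancel when you subtract each slice's baseline. Drift from slice ageing, evaporation or handling would also affect the vehicle slices, and so would be removed by that comparison. To mimic a weak batch, the camera would have to shorten period selectively in treated slices, and only after dosing. Nothing you describe provides a route to that, or to the selective lengthening that would disguise a weak batch.

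That leaves precision. Taking 0.5 hours as the standard deviation of the period change, twelve slices per group give a standard error of about 0.2 hours for the difference between groups. An inactive batch would be expected to fall more than five standard errors below the benchmark, and one giving half the usual lengthening about 2.7 below. You should therefore catch outright failures almost always and halved responses most of the time, although shortfalls of a few tenths of an hour will often pass. The established figure is itself approximate, but an error of a tenth of an hour or so would mainly affect borderline calls.

So yes, the existing figure can serve as your benchmark. Run the camera routine as planned, comparing each batch's vehicle-corrected lengthening with the established 1.1 hours.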